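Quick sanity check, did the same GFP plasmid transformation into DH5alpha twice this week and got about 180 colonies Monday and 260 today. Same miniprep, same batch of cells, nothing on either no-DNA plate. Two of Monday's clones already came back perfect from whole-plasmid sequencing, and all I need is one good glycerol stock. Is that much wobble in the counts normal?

Yes, that's completely normal. Counts of 180 and 260 differ by less than 1.5-fold, and twofold swings between days are routine from small differences in thawing, heat shock, recovery and spreading. With clean no-DNA plates and two perfect whole-plasmid sequences, there is nothing to repeat.

Make the stock from one of Monday's sequenced clones, going back to the same colony, patch or culture that supplied the DNA. Grow it overnight at 37°C in 3 to 5 mL of LB with the appropriate antibiotic, mix 500 µL of culture with 500 µL of sterile 50% glycerol in a cryovial, and put it at -80°C. Freezing the second clone in another box gives you a cheap backup, and the sequenced miniprep can stay at -20°C in case you ever need to retransform.

When you need cells, scrape a little from the frozen surface onto a selective plate without letting the vial thaw. Today's plate can go.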